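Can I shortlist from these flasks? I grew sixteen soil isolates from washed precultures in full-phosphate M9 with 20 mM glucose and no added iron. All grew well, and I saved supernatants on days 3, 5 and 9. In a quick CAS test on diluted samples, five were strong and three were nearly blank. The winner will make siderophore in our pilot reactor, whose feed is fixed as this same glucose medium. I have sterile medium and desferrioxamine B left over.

A ranking taken straight from the quick color test could misorder your five strong isolates, because CAS flattens out at high concentrations and titers can peak on different days. Your cultures themselves are the right ones to use.

One carbon source misleads when the question is which strains can produce the most under any suitable conditions. A strain that is negative on glucose may then do well on succinate. Your reactor, however, will run on the very medium you tested. Output on another substrate would not change your choice, so go ahead and rank on glucose.

1. Dilute each cell-free supernatant and the sterile medium fivefold in water to reduce phosphate interference. Confirm that the diluted medium and plain water give about the same reading with CAS reagent.
2. Make a desferrioxamine B series in equally diluted medium, and identify its linear range.
3. Add reagent to samples, blanks and standards in the same proportion. Read at 630 nm when the color has stopped changing.
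4. Work out (blank − sample)/blank. If a sample lies beyond the linear range, dilute it further and repeat with a matching blank and standards.
5. Convert each value using the curve and multiply by its total dilution factor.
6. Take each isolate's highest titer over the three sampling days, noting the day so that you can plan the harvest.
7. Shortlist from the top. These equivalents are only semiquantitative, so carry closely placed isolates forward together.

If the three nearly blank isolates stay low at all three times, leave them off the list. They grew well and made little on the feed they would have to use. Dilution may conceal a trace of product, but a trace would not compete with your leaders. Record them as low producers in the reactor medium.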